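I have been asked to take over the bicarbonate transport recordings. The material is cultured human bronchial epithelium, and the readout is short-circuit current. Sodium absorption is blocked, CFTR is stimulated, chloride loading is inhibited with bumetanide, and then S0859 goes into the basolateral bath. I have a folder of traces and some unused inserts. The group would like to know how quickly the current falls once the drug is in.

My instinct is to lay an exponential over everything after the addition mark, but that assumes only one thing is happening. In these cells S0859 also pushes the current up briefly. That push remains with CFTR blocked and is inhibited by CaCCinh-A01, so calcium-activated chloride channels may carry it. It is small, but so is the fall left to measure after bumetanide. Together they could give me a false lag and the wrong time constant.

The channel assignment rests on pharmacology in very few donors, so I first need to see the response here. For each culture condition, I will give spare inserts amiloride, CFTRinh-172, the cAMP agonist and bumetanide, followed by S0859 or vehicle. I will note how high the current goes, for how long, and where it settles. If drug and vehicle look alike, I need no adjustment.

Next I will look for the lowest apical CaCCinh-A01 concentration and shortest preincubation that abolish the bump. Since this compound can also inhibit CFTR, the cAMP response has to stay intact. Unless both conditions hold, I will leave it out.

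For new recordings, I will include the blocker if it passed, let the current level off after bumetanide, add S0859, and close with CFTRinh-172 to find zero CFTR current.

My model is I(t) = I∞ + A·exp(−t/τ), where I∞ is the final level and A is the amplitude. With the bump suppressed, I can fit once the bath has mixed. For the old traces, I will skip the period it occupies in the controls. I could instead subtract the baseline-corrected control, though that is approximate because CFTR block alters the chloride driving force. I may do so only if the control comes back to baseline. Some preparations lose current to S0859 even without CFTR, and I would be subtracting true inhibition.

Finally, τ should survive a later start and agree between methods. I will call it apparent, since it includes drug access. If an unsuppressed bump hides most of the fall, I will give plateau inhibition alone.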